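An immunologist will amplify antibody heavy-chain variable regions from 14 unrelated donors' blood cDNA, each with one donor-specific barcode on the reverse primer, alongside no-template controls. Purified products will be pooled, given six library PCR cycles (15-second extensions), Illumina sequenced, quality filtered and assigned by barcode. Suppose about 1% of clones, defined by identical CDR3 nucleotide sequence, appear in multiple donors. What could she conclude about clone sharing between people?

Unrelated people rarely share heavy-chain CDR3 nucleotide sequences, so even slight misassignment matters. During pooled PCR, an unfinished strand ending in the common constant or J region can prime on another donor's template, joining an intact CDR3 to the wrong barcode. Six cycles limit this, but short extensions favour it, and one stray read from an expanded clone suffices to score sharing. With only one barcode, these chimeras pass quality filters and leave no-template controls clean. She should amplify each donor separately with unique dual indexes, pool just before sequencing and confirm matches in independent aliquots. Until then, she cannot conclude that the 1% is true sharing, since chimeras could explain much of it.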